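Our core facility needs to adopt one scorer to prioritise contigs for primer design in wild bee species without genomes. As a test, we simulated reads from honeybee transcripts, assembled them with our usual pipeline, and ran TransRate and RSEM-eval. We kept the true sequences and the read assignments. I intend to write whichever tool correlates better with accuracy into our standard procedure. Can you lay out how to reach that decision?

A rushed comparison could commit your facility to the tool that is worse at grading the contigs you would actually use. Accurate but redundant contigs can surrender their reads to longer ones and collect at the bottom of the scale. That penalty is reasonable, but alignment accuracy does not reflect it, and it can depress one tool's correlation enough to reverse the ranking.

1. Find reciprocal best alignments between contigs and true transcripts. Compute F = 2PR/(P + R), where P is correct bases over contig length and R is correct bases over transcript length. Count unmatched contigs separately, without assuming they are wrong.

2. Graph each score against F, looking for a strip of bottom scores that includes accurate contigs.

3. Flag contigs at TransRate's minimum. For RSEM-eval, begin with impact scores at or below zero and check that cutoff against assigned reads. Clamp scores only for display.

4. Confirm that accurate flagged contigs are nearly without reads and contained in others. Some bottom scores may mark real misassemblies.

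5. Compute both Spearman correlations on all matched contigs, giving ties their average rank.

6. Exclude anything flagged by either tool and recompute both on the identical remaining rows.

7. Present the analyses together, each with its contig count, correlations, and their difference. Obtain an interval by resampling contigs with replacement, using the same resample for both tools. Record the flagging rules and each tool's flagged total.

If both analyses favour one tool, adopt it. Otherwise, document that there is no overall winner and justify your choice by its intended use. The full analysis describes scores as delivered, while the filtered one describes grading among read-supported contigs. The latter may be closer to primer selection, but it selects on the scores under test and must not stand alone. Evidence that such rankings carry across assemblers is thin, so repeat the check if your pipeline changes.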